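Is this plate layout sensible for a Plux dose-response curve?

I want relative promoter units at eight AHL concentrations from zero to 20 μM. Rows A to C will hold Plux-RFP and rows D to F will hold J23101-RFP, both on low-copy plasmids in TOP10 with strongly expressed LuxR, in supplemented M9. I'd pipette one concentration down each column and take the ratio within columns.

Keep the AHL out of rows D to F. Together with LuxR it represses J23101, by about three quarters at your top concentration and less further down. Ratios within columns would therefore distort the curve and put its last point four to five times too high.

Add only the equivalent solvent to those rows. For each well, subtract backgrounds from fluorescence F and optical density OD, then average (dF/dt)/OD across exponential growth. Divide all eight Plux values by the same mean from your AHL-free J23101 wells.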